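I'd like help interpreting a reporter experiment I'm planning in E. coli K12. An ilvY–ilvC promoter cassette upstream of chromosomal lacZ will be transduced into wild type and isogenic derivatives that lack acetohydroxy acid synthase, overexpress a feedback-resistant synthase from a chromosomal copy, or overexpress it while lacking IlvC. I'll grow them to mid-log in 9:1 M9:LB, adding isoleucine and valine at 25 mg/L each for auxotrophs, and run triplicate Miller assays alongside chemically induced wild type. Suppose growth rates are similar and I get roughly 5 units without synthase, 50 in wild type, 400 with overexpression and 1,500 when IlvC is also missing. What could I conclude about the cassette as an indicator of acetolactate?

If this series misled you, the likeliest hidden step would be the identity of the inducer. The synthase makes both acetolactate and acetohydroxybutyrate, IlvC consumes both, and IlvY responds to both. Every genetic manipulation could therefore behave perfectly while you credited the wrong compound. For that to overturn your reading, though, acetohydroxybutyrate would have to supply most of the signal. Pyruvate is much more abundant than 2-ketobutyrate, and isoleucine from the LB and supplement restrains 2-ketobutyrate production. Acetolactate should dominate, especially if your enzyme is IlvBN, which has little preference for 2-ketobutyrate. Induction by added acetolactate would support that reading.

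The other thing your controls don't isolate is that only the auxotrophs receive extra isoleucine and valine. Valine inhibits the native synthases, so supplementation can shift the signal. However, your two supplemented strains sit at opposite extremes, 5 and 1,500 units. One has no synthase and the other has a feedback-resistant one, so the supplement is a poor explanation for that pattern. Similar growth rates also argue against differences in LacZ dilution.

You could reasonably conclude that the cassette works as a graded indicator of intracellular acetolactate under these conditions. Output falls tenfold without synthesis, rises eightfold with overproduction, and rises nearly fourfold again when consumption is blocked, spanning about 300-fold. That last step is especially persuasive because it points to the accumulating intermediate rather than synthase protein or downstream valine. Treat the values as a ranking, since proportionality to concentration and discrimination from acetohydroxybutyrate would need separate measurements.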